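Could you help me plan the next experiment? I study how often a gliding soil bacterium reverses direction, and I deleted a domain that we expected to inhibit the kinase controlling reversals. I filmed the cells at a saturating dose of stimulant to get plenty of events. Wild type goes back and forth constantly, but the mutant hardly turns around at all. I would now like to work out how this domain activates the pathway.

Your domain may still be an inhibitor. Losing a brake under strong stimulation can stop reversals, probably through excess signal, so the mutant looks inactive.

Titrate wild type, the mutant and a kinase null from zero through the wild-type plateau, sampling closely around half the plateau dose. Look for a mutant curve that starts above wild type and then drops below it.

Next, delete a nonessential amplifier from the mutant and repeat your saturating dose. If reversals return, too much signal is the likely explanation. Cells short of signal should gain nothing from a weaker pathway.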